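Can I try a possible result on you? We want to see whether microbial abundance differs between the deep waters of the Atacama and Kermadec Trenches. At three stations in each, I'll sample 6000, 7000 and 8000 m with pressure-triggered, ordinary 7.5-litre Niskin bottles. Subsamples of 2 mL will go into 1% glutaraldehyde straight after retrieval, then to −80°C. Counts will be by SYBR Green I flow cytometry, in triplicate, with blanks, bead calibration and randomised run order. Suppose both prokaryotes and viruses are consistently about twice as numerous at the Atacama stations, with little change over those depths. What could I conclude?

You could conclude that, when you sampled, the water at 6000 to 8000 m held about twice as many prokaryotes and viruses per millilitre at your Atacama stations as at your Kermadec ones, with no strong depth trend in either.

I did wonder about ordinary Niskins, since the samples decompress and may warm on the way up. That matters for activity measurements, but you're counting particles. Recovery takes a few hours, deep-water communities generally turn over in days or longer, and you fix immediately. Both trenches also get the same depths and handling, so you'd need one set to double or lose half its particles while the other didn't. That's implausible, especially as 8000 m looks like 6000 m despite the longer ascent.

I'd report the ratio with stations as the replicates, three per trench, averaging the technical triplicates. Since both counts double, the virus-to-prokaryote ratio is about the same. A greater organic supply from the productive upwelling waters above Atacama would be a sensible explanation to follow up.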